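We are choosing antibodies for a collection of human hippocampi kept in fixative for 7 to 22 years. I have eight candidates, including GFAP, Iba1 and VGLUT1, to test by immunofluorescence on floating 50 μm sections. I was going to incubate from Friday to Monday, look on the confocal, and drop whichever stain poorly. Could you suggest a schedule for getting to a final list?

Give each poor performer up to two more 72-hour rounds of fresh primary before dropping it. With archived brain, Monday's dim or surface-only staining can resemble epitope loss even when the antibody is usable without retrieval or clearing.

Set aside about eleven days. Begin with 18–24 hours under ultraviolet light in phosphate-buffered saline, since autofluorescence conceals weak signal. Follow with 30 minutes in 0.3% Triton X-100 and two hours with 2% horse serum added. Run neighboring sections through one, two and three primary rounds on a shaker at 4 °C, starting at 1:200–1:250 in blocking solution. Wash, then give two hours of secondary at room temperature. Should you move to 100 μm, start with three primary and two secondary rounds.

This schedule rests mostly on qualitative observation, so verify it on your 22-year tissue alongside no-primary controls. Using identical confocal settings, keep the fewest rounds that show the right morphology evenly through the section. If GFAP or Iba1 still fails after three, try another antibody against the same protein.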